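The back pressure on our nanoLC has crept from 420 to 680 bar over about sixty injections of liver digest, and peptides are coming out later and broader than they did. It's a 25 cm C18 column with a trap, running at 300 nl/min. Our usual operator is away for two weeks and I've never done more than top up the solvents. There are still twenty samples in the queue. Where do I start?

Most likely the trap is clogging with debris and lipid from the liver digests. Later, broader peaks suggest the extra pressure may also have opened a small leak. Pause the queue, freeze the remaining samples and save a pressure trace.

To find the restriction, remove parts from the outlet backwards, noting the pressure at 300 nl/min in starting solvent each time. Always switch off the spray voltage, stop the flow and let the pressure fall before opening a fitting. The column should account for most of the original 420 bar.

- If the trap adds more than a few tens of bar, replace it. Rising loading pressure in the logs also points here.
- If the column has the excess, wash it for an hour in 80% acetonitrile with 0.1% formic acid at 150 nl/min, then re-equilibrate. Replace it if that fails.
- If removing the emitter or a transfer line loses the excess, replace that part.

Check the fittings for droplets, and ask the vendor to talk you through your first reconnection, since overtightening can crush the capillary. Call them too if pressure stays high with everything removed.

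Resume once a blank is clean and a standard digest matches earlier runs. Spin the samples at 16,000 g for ten minutes and transfer them to fresh vials first.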